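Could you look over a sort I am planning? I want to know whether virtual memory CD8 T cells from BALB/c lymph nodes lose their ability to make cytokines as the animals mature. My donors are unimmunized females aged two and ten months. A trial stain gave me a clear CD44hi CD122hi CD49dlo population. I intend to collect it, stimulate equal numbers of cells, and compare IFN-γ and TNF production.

Equal numbers from that gate may not contain equal numbers of virtual memory cells. In C57BL/6 spleen, it includes many Ly49+ CD8 regulatory T cells, and the Helios+ ones make little or no IFN-γ or TNF. They peak around the age of your older donors, whereas Ly49− virtual memory cells go on accumulating. A different blend could thus look like altered function. The same risk applies if you later use mutants, since the regulatory cells apparently manage without T-bet and virtual memory cells do not.

I would proceed in this order.

1. Run a validation stain first. Ly49 receptors differ among strains, lymph nodes may differ from spleen, and not every lab obtains the same results. Put a C57BL/6 spleen beside your BALB/c samples for reference.
2. Add clone 14B11 against Ly49C/F/I/H on a free channel. Consider Ly49A and Ly49G2 as well, checking that your antibodies recognize the BALB/c alleles.
3. Work from live, single CD3+ CD8β+ lymphocytes to CD44hi and then CD122hi CD49dlo cells. Judge Ly49 staining against naive CD8 cells for background and NK cells for signal.
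4. Fix a portion and look for strong Helios enrichment on the Ly49+ side. Foxp3 will not help. If enrichment is absent, do not assume that the split isolates regulatory cells in your material.
5. If it holds, sort both sides from every donor, plate equal numbers separately, and stimulate them identically. Comparing Ly49− wells between ages answers your question.
6. Note the Ly49+ proportion, f, for each donor. Multiply the original gate frequency by (1 − f) for virtual memory frequency, and give absolute counts from a consistent set of nodes.

Some cytokine in the Ly49+ wells need not mean that the sort failed. That fraction can include Helios− cells that make cytokines, and their identity remains unsettled.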